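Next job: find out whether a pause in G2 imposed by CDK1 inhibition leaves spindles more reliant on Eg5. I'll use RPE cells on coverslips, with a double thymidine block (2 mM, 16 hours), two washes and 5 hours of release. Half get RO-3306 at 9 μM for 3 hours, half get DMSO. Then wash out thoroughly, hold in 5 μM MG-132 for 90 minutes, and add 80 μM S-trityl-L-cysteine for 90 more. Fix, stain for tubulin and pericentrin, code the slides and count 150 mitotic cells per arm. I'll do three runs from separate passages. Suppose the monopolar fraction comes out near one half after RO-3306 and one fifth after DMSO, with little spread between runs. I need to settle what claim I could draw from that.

Going from one fifth to one half is a fourfold rise in the odds of being monopolar, so I need any alternative explanation to produce a large effect.

My first worry is that cells entering mitosis during S-trityl-L-cysteine become monopolar without ever having been bipolar. To explain the result, these late arrivals would have to be much commoner after RO-3306. Yet cells released from that block generally enter mitosis within roughly an hour, inside the 90-minute MG-132 hold, while controls keep trickling in. The extra early cohort should, if anything, lower the monopolar fraction in the treated arm. Unusually slow recovery could reverse that, but it isn't my expectation.

Could the treated spindles have failed to become bipolar in the first place, perhaps through drug carryover? That would require nearly 40% of otherwise bipolar cells to fail. RO-3306 is reversible, and thoroughly washed RPE cells ordinarily assemble bipolar spindles, so this seems unlikely. A coverslip fixed just before the challenge would document it.

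Finally, I consider attribution. The treatment lowers CDK1 activity and prolongs G2 together, using a single inhibitor. That leaves the comparison intact, but it doesn't show that any G2 delay would have the same effect.

I would claim that a three-hour RO-3306 treatment before mitosis leaves RPE spindles more reliant on Eg5 for bipolarity, raising monopolarity after Eg5 inhibition about 2.5-fold, from 20% to 50%, under MG-132 arrest. Poorer maintenance of established spindles is the likeliest reading. I would report those numbers as monopolar fractions, since calling them collapse frequencies would require following individual bipolar spindles through the challenge.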